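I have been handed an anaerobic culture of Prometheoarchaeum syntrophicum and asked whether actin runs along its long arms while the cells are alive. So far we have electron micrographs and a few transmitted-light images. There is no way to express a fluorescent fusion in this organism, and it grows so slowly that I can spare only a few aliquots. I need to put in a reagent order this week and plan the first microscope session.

Since this is an Asgard archaeon, a dye's reputation in animal cells tells me little. My best guide is its relative Lokiarchaeum, where SiR-actin and FastAct_X hardly show anything but original FastAct reveals bodies and protrusions. I will order SPY650-FastAct and make sure there is no X on the label.

That preference rests on qualitative evidence from one species, so I will try alternatives alongside it if material allows.

My starting point will be a 1:1,000 dilution straight into culture, sealed anaerobically in an uncoated glass chamber for three hours or longer. I will excite gently at 640 nm under anoxic gas, then work towards the lowest concentration that reveals arms without stopping any movement. Undyed cells should be dark, and swinholide A at 100–250 ng/ml in a spare aliquot should weaken the signal.

Someone is bound to ask how quickly the arms grow. FastAct roughly halves that speed in Lokiarchaeum, so I will reserve an undyed aliquot for phase contrast timing and use the fluorescence to establish where actin lies.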